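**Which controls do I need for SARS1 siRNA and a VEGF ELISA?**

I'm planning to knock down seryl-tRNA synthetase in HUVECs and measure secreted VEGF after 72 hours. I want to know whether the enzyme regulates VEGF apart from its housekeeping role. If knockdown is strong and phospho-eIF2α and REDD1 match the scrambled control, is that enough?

No, you also need to measure how much protein the cells are making. Those markers stay normal in U2OS cells after three days of glutaminyl-tRNA synthetase knockdown, even with synthesis down about 70%. Equally strong knockdown of the leucyl enzyme spares synthesis. SARS1 in HUVECs could go either way, and you don't need to work out why the markers fail in order to check.

At 72 hours, pulse sister wells with [³⁵S]methionine/cysteine for two hours in full endothelial medium, serum included. Run scrambled siRNA alongside, with a background well given 100 µM cycloheximide 30 minutes earlier. Acid-precipitate, count, normalize to cell number, subtract background, and express the result relative to scrambled.

If it is lower, one sensible control is cycloheximide titrated to the same deficit for all 72 hours, backed up with lactimidomycin. Renew drug and medium daily, and keep the VEGF collection window identical across groups. Then see whether secretion shifts as it does with the siRNA.

Add the labeling wells now, and hold off on claiming specific regulation until you have those counts.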